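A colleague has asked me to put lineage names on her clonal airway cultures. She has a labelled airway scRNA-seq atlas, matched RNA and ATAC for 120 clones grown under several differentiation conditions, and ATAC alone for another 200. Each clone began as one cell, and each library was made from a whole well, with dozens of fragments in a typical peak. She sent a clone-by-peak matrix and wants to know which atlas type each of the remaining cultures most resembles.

ATAC counts arise when a transposase inserts adapters into exposed DNA and the resulting fragments are sequenced. One nucleus offers only about two copies of a site, so most peaks in a single-cell profile read zero. With such data I would start from gene activity, even with a paired bridge, because the reduction in noise appears to be worth losing distant enhancers.

These libraries came from whole wells, though, and a typical peak has dozens of fragments. The cultures were founded by single cells, but many nuclei contributed to each measurement. I have no sparsity problem to fix, so I'll use her peak matrix as supplied.

1. I'll check library quality and confirm that all clones were counted over identical regions. Then I'll normalize for depth and log-transform both sets in the same way.
2. I'll normalize atlas and clone RNA comparably over their shared genes. For K atlas types, I'll build Y with +1 for each cell's own type and −1 elsewhere.
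3. I'll fit Y ≈ X_atlas B by partial least squares, beginning with K components and adjusting by cross-validation.
4. I'll calculate X_paired B and rescale it to obtain S. These scores will stay continuous, since a culture may contain several lineages.
5. I'll fit S ≈ P_paired C with a second partial least squares model, where P holds the normalized peak values.
6. I'll test that model on paired clones withheld from fitting and tuning. Comparing their ATAC predictions with their RNA assignments, I'll average the error across types so that the commonest lineage cannot hide failures.
7. I'll rescale P_query C for the remaining 200 clones and report the top type for each.

She will also get the full score table, with close calls flagged, because a whole-well profile describes the culture's average and may conceal a mixture.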